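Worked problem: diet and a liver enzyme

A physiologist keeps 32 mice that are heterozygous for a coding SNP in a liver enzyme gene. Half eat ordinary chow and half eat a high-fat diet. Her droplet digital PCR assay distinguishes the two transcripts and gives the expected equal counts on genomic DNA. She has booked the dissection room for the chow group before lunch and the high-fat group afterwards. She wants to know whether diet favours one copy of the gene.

Measuring two alleles in one well cancels anything that multiplies both equally, such as RNA input. It does not cancel time of day. Liver transcription follows feeding and the circadian clock, and if one allele follows them more strongly, the ratio moves on either diet. Digital PCR will measure that movement faithfully.

For a steady drift, the error in the diet effect is b × (mean high-fat collection time − mean chow collection time), where b is the change in log2 ratio per hour. Her booking makes this gap several hours and leaves no overlap from which to separate time and diet. Data gathered that way would have to be reported as confounded and collected afresh.

She should instead dissect in pairs, one mouse per diet, randomising which goes first and recording time and operator. She can then fit log2(allele A/allele B) = diet + operator + time, weighted by precision, allowing curvature if the sample supports it. Whether this particular gene drifts is unknown, so she should report the time effect and both the adjusted and unadjusted diet effects.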